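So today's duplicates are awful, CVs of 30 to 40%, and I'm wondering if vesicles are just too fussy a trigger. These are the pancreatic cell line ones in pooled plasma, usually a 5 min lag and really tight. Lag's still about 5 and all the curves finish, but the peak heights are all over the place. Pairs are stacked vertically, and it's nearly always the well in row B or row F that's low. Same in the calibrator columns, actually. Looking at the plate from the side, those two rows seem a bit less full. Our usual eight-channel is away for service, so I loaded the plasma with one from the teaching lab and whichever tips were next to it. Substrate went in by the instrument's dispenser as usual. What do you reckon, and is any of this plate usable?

I'd blame the borrowed pipette or poorly sealing tips. Channels 2 and 6 seem to be delivering short, and since the calibrators are affected too, your vesicles are probably fine.

Dispense your plasma volume as water with those tips, weighing each channel's delivery (80 µL is about 80 mg), then repeat with properly matched tips. If those channels stay low, use a calibrated single-channel and reverse pipette until yours returns.

Exclude rows B and F entirely, including calibrators, and recalculate using the remaining calibrator wells for that plasma. Don't scale up the low wells, because their reagent proportions changed too. If the other channels check out and controls pass, the remaining wells are usable, with the unpaired ones treated as provisional. Repeat anything you need for final figures.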